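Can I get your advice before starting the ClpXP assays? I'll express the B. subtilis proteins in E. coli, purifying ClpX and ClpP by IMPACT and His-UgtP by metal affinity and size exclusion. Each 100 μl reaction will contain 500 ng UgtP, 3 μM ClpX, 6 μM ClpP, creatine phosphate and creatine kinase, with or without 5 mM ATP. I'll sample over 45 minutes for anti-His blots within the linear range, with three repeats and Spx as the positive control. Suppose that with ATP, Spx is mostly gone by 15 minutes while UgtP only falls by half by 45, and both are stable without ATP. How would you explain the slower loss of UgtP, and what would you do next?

Let's put the amounts up first. We have roughly 0.1 µM UgtP against 0.5 µM ClpX hexamer and 0.4 µM ClpP tetradecamer, assuming monomer concentrations. UgtP is therefore not saturating the protease, and regeneration should sustain ATP. Its half-life is about 45 minutes, against very roughly five for Spx.

If we were wrong despite good controls, what would they have missed? A contaminating E. coli protease such as Lon would also need ATP, and Spx loss wouldn't identify what degraded UgtP. But that contaminant would have to survive chitin capture and intein cleavage, or metal affinity and size exclusion, and then outperform a large excess of active ClpXP. That is unlikely, and omitting ClpX and ClpP separately checks it cheaply.

Could we be watching only the His tag disappear? Simple clipping should also occur without ATP, and ClpXP is processive, so degradation of the protein is the better reading.

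We would conclude that UgtP is probably a direct but inefficient ClpXP substrate in this minimal system. Spx has a readily accessible C-terminal degradation signal, whereas UgtP is probably recognized less well, perhaps because an adaptor is missing or oligomerization hides its signal. Slower unfolding is also possible, so the rate alone doesn't establish an adaptor. We should go ahead, include the two omissions, and then titrate ClpXP: a rate that keeps rising suggests weak recognition, while a low plateau suggests slow unfolding or signal exposure. Next we can test UDP-glucose for effects of UgtP's assembly state, and add extract from ClpP-deficient B. subtilis to look for a stimulating factor.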